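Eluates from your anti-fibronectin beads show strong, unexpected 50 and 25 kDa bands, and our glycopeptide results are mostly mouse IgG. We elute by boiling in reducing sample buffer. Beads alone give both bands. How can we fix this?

Those bands are the heavy and light chains of the mouse capture antibody, released by boiling and reduction. Even covalently coupled antibody sheds chains this way, so the fix is a gentler elution.

Start with fresh beads. If the antibody is covalently attached, rinse briefly with 0.1 M glycine, pH 2.5, to remove loose IgG, then re-equilibrate in PBS. After binding and washing, elute twice with two bead volumes of the same glycine buffer for five minutes at room temperature. Pass the eluates through a spin filter to catch stray beads, and neutralise immediately with a tenth volume of 1 M Tris, pH 8.5. Keep reducing agents out until the beads are gone.

If the antibody is simply held on protein A or G, acid will release it too. Crosslink it first with fresh 20 mM dimethyl pimelimidate in 0.2 M triethanolamine, pH 8.2, for 30 minutes, then quench with Tris and rinse with glycine.

Before more MS, run a gel of the eluate, a beads-only acid eluate and the boiled spent beads. You want fibronectin near 250 kDa in the eluate and a clean blank.

If recovery is poor or IgG persists, switch to gelatin agarose and elute with 4 M urea, which avoids antibody altogether. Either way, keep mouse IgG in your search database to limit misassignment.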